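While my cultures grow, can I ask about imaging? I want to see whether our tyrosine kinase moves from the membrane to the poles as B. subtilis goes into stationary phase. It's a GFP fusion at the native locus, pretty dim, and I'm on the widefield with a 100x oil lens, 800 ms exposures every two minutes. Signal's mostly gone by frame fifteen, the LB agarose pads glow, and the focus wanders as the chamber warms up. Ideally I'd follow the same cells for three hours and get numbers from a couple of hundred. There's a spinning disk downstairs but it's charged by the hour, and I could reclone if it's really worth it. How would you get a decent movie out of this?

I'd stay on the widefield, get rid of the LB and take far fewer frames. You have about 12 seconds of exposure before bleaching, so spread that across the three hours.

- Make 1.5% agarose pads in a defined medium such as S750, which glows much less. Fresh nutrients delay stationary phase, so grow the cells in that medium too, and make the pads with filtered supernatant from the late-exponential culture you're mounting. Use a Gene Frame with air channels beside narrow agarose strips, since oxygen-starved B. subtilis can mislocalise membrane proteins and lyse.
- Take GFP every 15 minutes, giving 13 frames, in a single plane. Start at a quarter of your current intensity and 800 ms, with 2 × 2 binning if pixels stay around 130 nm or smaller. Find, focus and track cells in phase contrast, every three minutes or so.
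- Warm the chamber, stage and objective for at least two hours, then let the slide settle for 15 to 20 minutes. Use hardware focus lock or phase-contrast autofocus. Running at 30°C often helps GFP fold.
- Record about ten fields with 20 to 30 separated cells each, and repeat on three days. Measure background-subtracted pole-to-sidewall intensity in MicrobeJ, scoring septa separately because their double membrane looks brighter.

Before the movie, take snapshots from a flask every 30 minutes through the transition, alongside an untagged strain for autofluorescence. Each cell is exposed only once, so you can use plenty of light, get your hundreds of cells and learn when to film. During the movie, leave one field unexposed until the end to check that the light isn't causing the relocation.

If it's still too dim, reclone with mNeonGreen at the native locus and check that the fusion functions. I'd do that before paying for the spinning disk, which rarely helps with dim signal in cells this thin.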